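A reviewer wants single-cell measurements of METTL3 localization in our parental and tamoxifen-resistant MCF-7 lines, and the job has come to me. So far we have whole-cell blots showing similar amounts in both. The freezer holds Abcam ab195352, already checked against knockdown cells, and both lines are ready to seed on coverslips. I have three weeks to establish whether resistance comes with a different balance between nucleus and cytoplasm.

Our freezer antibody is the weak point, because ab195352 stains nuclear METTL3 but hardly registers the cytoplasmic pool. The lines could differ and still look alike. Loss of signal on knockdown says nothing about protein the stain never reached.

I'll order Proteintech 15073-1-AP today and find the dilution giving the clearest contrast with depleted cells in each compartment. For a cytoplasmic positive control, I'll give cells 5 mM aspirin and 3 mM nicotinamide for 24 hours.

The case for switching rests on one group's work, so I want independent confirmation. Matching dishes will supply whole-cell, nuclear and cytoplasmic blots with purity markers, and ab195352 will do for those. Time permitting, I'll express tagged METTL3 after depletion and see whether both stains move together.

Once the control shift is visible, I'll divide each cell's background-corrected nuclear mean by its background-corrected cytoplasmic mean and report all three numbers. The trend should match the blots. If delivery is late, I'll send fractionation data and ask for more time for imaging.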